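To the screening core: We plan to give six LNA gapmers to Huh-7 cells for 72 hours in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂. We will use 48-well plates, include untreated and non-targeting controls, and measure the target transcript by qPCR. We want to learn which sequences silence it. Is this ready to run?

Reply: Your cells will be very comfortably fed, so I considered whether the conditions could conceal what you want to see. A trait that needs provoking can seem absent in routine culture. Laboratory Aspergillus niger, for example, makes almost no resting bodies on ordinary plates, yet for unknown reasons makes many on malt agar with detergent.

The corresponding trap with gapmers concerns toxicity. Glucose-fed hepatoma cells can respond weakly to a liver-damaging sequence, probably because glycolysis covers for injured mitochondria. Replacing glucose with 10 mM galactose for two to five days makes the damage much clearer.

Your question, however, is about silencing, which can be seen without any failure of the energy supply. Ordinary DMEM with added calcium delivers gapmers, and qPCR reads their effect directly. Keep your medium and run the plates as written.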